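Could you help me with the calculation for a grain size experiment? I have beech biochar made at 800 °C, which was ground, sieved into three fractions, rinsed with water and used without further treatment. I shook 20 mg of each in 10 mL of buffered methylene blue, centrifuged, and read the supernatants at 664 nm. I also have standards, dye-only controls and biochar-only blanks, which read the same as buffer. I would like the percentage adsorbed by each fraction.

You can use the ordinary depletion calculation. It becomes unreliable when biochar has been strongly oxidized, for example in hot nitric acid, and sheds brown fragments that appear to bind dissolved dye and shift its band. Your char was only ground, sieved and rinsed, so that concern does not apply, and your blanks agree.

1. Subtract the matching blank from each supernatant reading, and subtract the buffer reading from the standards and controls.
2. Fit a line to the standards and convert the corrected absorbances to concentrations. Dilute and reread anything above the linear range, then multiply by the dilution factor.
3. Calculate percent adsorption as 100 × (C0 − Cf)/C0, where C0 is the concentration in the dye-only control and Cf is the concentration left in the supernatant.
4. Report each fraction with its dose, pH, starting concentration and contact time, along with the scatter among any replicates.

Since all three fractions were tested at the same dose, you can compare their percentages directly.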